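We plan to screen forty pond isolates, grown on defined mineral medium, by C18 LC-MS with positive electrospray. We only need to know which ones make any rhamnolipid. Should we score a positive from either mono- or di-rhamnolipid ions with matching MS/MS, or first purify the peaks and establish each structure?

Glycolipids from the broth would be the usual worry, but your defined medium supplies none.

You are, however, identifying fragile molecules after an energetic step, and such steps can create forms that the sample never held. PCR on unspliced plant bZIP60 template, for instance, can yield an apparently spliced product, probably by miscopying hairpins. In electrospray, mono-rhamnolipids can give weak, coeluting di-rhamnolipid ions, probably by picking up released rhamnose, so the heavier ion isn't necessarily the parent.

That only misleads someone who needs the number of sugars. Your spectra may well contain such ions, but making them takes a real rhamnolipid, so they can't turn a nonproducer into a producer. Score either class as positive, record "rhamnolipid detected", and skip the purification.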